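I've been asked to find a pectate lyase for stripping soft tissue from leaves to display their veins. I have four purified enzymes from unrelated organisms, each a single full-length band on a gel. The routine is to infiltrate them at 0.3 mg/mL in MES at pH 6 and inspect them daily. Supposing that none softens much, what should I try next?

Degraded protein would be the obvious suspect, but the intact bands argue against it. What stands out is that unrelated candidates all get identical treatment, which can handicap any whose needs differ. Lung cell researchers meet this when the support cells that primary alveolar cells require make stem-cell-derived ones lose their identity markers.

My equivalent is pH 6. It could be too acidic for some lyases and too alkaline for others, and I might throw out four usable enzymes.

So before ordering more, I'll measure activity on polygalacturonate in acetate, MES, Tris and glycine buffers spanning pH 3.8 to 10. I'll dialyze each enzyme at its own optimum, recheck its activity, and infiltrate again at the same dose with equal calcium. Each patch gets a neighbour containing only its dialysate, so that I can tell digestion from buffer injury.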